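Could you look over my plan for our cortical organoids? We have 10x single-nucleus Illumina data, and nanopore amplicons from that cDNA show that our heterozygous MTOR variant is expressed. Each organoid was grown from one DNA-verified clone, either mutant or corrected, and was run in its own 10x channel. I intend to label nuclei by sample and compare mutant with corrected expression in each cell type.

Short reads can independently confirm that a molecule seen by nanopore existed. That matters in mosaic tissue, where amplicons determine each nucleus's genotype, barcode-only matching can overcall mutants, and identifying carrier types requires Illumina-confirmed UMIs. Your organoids each come from one verified clone and occupy separate channels, so every nucleus's genotype is already known without the amplicons. Go ahead and label by sample, including mutant-line nuclei that show only reference reads. Sum counts per organoid and cell type, then compare genotypes, accounting for clone and differentiation batch.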